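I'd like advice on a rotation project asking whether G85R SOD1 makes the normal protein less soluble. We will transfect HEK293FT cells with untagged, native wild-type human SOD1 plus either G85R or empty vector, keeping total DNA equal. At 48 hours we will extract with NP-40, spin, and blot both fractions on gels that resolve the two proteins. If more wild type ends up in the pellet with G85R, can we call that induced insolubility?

A protein's appearance in a pellet is informative only against how much of it pellets alone. That becomes a problem with the engineered monomer F50E/G51E, which, when overexpressed, is roughly as insoluble as A4V by 48 hours without any partner. Your protein is native wild type, which barely pellets in these cells, and your empty-vector arm already supplies its baseline. The ordinary interpretation holds.

Run three independent transfections with the same amount of wild-type plasmid in both arms. Extract them identically, wash the pellets to remove carried-over supernatant, and load known proportions of each fraction. Quantify the wild-type band separately from G85R, keeping exposures within the linear range. After correcting for the proportions loaded, divide pellet signal by supernatant signal and compare the arms within each repeat.

You need no additional construct qualification or imaging to answer this question about solubility. If the ratio rises reproducibly with G85R, report that the mutant induces insolubility of wild-type SOD1.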